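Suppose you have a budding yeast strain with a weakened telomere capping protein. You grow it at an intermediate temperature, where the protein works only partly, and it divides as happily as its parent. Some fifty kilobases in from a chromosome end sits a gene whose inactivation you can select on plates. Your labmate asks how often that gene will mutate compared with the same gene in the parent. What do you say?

Predict about four times as often, then measure with the reporter at several distances, including one past ninety kilobases. Why not trust the growth curve? It describes the majority. In a few cells, resection can run beyond seventy kilobases, and the single strand left behind mutates very readily. The fold increase is roughly 1 + p(h − 1), with p the fraction of surviving divisions exposing the gene and h its relative mutability. Imagine one percent and three hundredfold: you get four. Expect the excess to vanish around ninety kilobases, though that boundary rests on just one allele and arm.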